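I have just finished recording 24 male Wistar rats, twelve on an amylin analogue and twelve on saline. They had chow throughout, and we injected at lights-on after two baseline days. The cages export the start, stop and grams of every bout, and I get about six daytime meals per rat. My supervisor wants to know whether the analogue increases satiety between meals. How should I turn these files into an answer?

Ask whether treated rats wait longer at the same gut fullness. At lights-on they will still hold food from the night, so meal weight understates what is inside them. Interval divided by meal weight would also mix baseline waiting into your answer.

Begin at a long baseline pause with fullness x = 0. Add each bout's grams, and over each gap update x to max(0, √x − k × gap/2)². Keep going straight through the injection and the lighting changes. Select the k that best predicts held-out saline intervals and apply it to both groups.

Next, match every complete daytime interval after injection to x when the preceding meal ended. Six meals make a poor individual regression, so fit `interval ~ fullness * treatment + (1 | rat)`. Report intercepts as baseline waiting, slopes as minutes per gram, and predicted intervals at a fullness both groups reach. Rerun at half and one and a half times k.

Amylin agonists can slow gastric emptying, so measure that independently before attributing a steeper slope to greater sensitivity.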